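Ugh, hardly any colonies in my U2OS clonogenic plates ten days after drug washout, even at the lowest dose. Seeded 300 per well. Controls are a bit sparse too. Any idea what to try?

Sparse controls suggest low plating efficiency, probably with too much drug on top. Untreated U2OS should give very roughly 100 colonies from 300 cells.

1. Check under the microscope first. Many small clusters mean slow growth, so feed unfixed plates and wait until day 14. Large, flat single cells suggest arrest, while empty wells suggest death or poor attachment.
2. Reseed healthy, mycoplasma-free, log-phase cells, trypsinising briefly and diluting serially. Allow overnight attachment, and wash gently with warm medium.
3. In six-well plates, try 500 cells for controls and 1,000, 3,000 and 10,000 for treatments, correcting survival for seeding and plating efficiency.
4. Add doses 3, 10 and 30 times lower, keeping DMSO at or below 0.1%.

If controls stay poor, try another serum lot or a fresh vial.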